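When an output needs only part of the available activity, the rest can disappear unnoticed. In blood-vessel muscle cells, an inhibitor of cyclic AMP signalling can reduce protein phosphorylation while a strong stimulus still has its full effect on calcium. That effect probably requires only a small, saturated pool of kinase. Weaker stimuli reveal the lost sensitivity.

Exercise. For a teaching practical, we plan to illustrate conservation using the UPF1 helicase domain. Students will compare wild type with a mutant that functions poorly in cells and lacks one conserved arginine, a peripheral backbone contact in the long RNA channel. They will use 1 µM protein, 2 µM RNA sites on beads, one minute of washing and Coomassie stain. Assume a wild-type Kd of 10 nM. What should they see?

Solution. Only one input level is tested, high on the plateau, where changes in sensitivity hardly register. RNA at 200 times Kd is the strong stimulus, and the band is the calcium response. A mutant binding ten times less tightly would still be 92% bound, and students might decide that the arginine does nothing.

Expect similar bands, or a slightly weaker mutant. Conservation and a severe phenotype don't guarantee a faint band, probably because the remaining contacts suffice at these concentrations. Washing is a separate matter: at a dissociation rate of 0.003 per second, 84% survives the minute, against 70% at double that rate and 17% at ten times. Results differ among laboratories, so pilot the practical, and add a gel shift titrating 1 nM to 1 µM protein against trace RNA.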